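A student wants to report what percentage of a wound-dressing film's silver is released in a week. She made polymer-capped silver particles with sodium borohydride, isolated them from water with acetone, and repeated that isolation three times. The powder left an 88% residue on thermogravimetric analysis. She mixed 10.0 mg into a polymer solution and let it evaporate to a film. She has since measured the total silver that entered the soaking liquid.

Question 1. Can she divide the released mass by 8.8 mg?

Answer. That gives only a minimum percentage. Acetone can bring down borate formed from the reductant each time the particles are isolated. Because this salt does not burn away, 8.8 mg is the most silver the film could have held. Evaporation would leave the salt in the film too.

Question 2. How should she obtain the denominator?

Answer. She should digest weighed leftover powder in nitric acid and determine its silver fraction, w, by atomic absorption. Percentage release is then 100 × released mass / (10.0 mg × w). Salt levels are too poorly documented for any standard correction to replace this measurement.

Question 3. Suppose Rietveld analysis of her powder's diffraction pattern gave 80% silver and 20% tincalconite, a hydrated sodium borate. How much would that matter?

Answer. Heating leaves 0.69 of tincalconite's mass, so w is approximately 0.88 × 0.80 / (0.80 + 0.69 × 0.20), or 0.75. Her release figure would rise by about a sixth. The assay remains decisive, since diffraction overlooks amorphous borate.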